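A plant biologist naturally assumes that a glowing root cell made its own reporter. Yet when mCherry is directed to the endoplasmic reticulum, some remains free and slips into adjoining cells. These light up too, and the promoter seems active over a wider area than it is.

Something similar happens when injected cells are followed by PET scanning. Dying cells spill their radioactive metal label, which lodges in the skeleton, so the scan exaggerates how many cells have reached bone. In both cases, a label stays detectable after parting from what it was meant to mark.

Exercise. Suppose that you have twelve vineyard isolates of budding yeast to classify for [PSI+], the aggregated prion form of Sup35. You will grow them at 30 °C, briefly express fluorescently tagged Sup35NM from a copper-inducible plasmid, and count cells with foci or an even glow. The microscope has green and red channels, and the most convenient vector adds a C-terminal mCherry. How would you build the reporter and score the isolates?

Solution. Reading an even glow as soluble protein assumes that the light still comes from the whole molecule. Wherever a tag survives separation from its partner, it goes on advertising that partner in the wrong place.

Here Sup35NM corresponds to the injected cells, and fluorescent fragments to the spilled metal or the free protein in roots. Fragments unable to join aggregates would fill the cytoplasm, and prion carriers would be filed as [psi-]. Unlike the metal, they need not leave the cell to mislead.

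Known [PSI+] strains do look mostly diffuse with Sup35NM-mCherry, probably through such cleavage, so that appearance cannot establish [psi-]. Build Sup35NM-GFP, or Sup35NM-TagRFP-T if you need red. Induce known [PSI+] and [psi-][pin-] controls beside the isolates, with the same construct and 50 µM copper sulfate, for the shortest time that gives clear foci in the positive. Compare each isolate's fraction of cells with foci against both controls, and accept no negative if the positive stays diffuse.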